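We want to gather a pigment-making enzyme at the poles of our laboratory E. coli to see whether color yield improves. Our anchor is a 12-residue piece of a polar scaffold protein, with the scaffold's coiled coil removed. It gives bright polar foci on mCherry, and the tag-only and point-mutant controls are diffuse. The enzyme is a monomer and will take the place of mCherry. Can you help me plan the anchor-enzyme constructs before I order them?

First test the anchor on monomeric superfolder GFP (V206K) beside two dimerizing versions (V206A and, separately, N149Y), matching linkers and protein levels and including the free tags. Limited evidence suggests that mCherry self-associates enough to replace a missing coiled coil. Your controls cannot detect that, and your monomeric enzyme would supply no such help.

If the monomeric fusion localizes, order direct enzyme fusions. If only the dimerizing fusions do, include a leucine zipper, after confirming that it rescues the monomer. If none does, postpone the order. Check the final fusion's location and activity separately.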